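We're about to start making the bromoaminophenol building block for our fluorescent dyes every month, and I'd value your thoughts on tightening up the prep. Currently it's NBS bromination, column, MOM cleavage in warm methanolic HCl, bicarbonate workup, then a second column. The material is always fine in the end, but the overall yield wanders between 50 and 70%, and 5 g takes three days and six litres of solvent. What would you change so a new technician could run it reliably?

I would drop the first column and replace the second with a crystallisation, which should remove most of the solvent and about a day. On the next batch, also assay the crude and purified material at each stage by quantitative NMR. My guess is that the yield wanders because the free aminophenol oxidises during workup and on silica, or is incompletely extracted.

Make the bromination clean enough to carry forward. Use white NBS, recrystallised if yellow, and add 1.00 equivalent over 30 minutes at about 0 °C, in acetonitrile or your present solvent. Avoid DMF, which can react dangerously with NBS. Check by HPLC and top up only as needed, since dibromide is usually hard to remove. Quench with thiosulfate, extract, and wash out the succinimide with water.

Run the cleavage under nitrogen with a fixed acid concentration and internal temperature. About 1 M HCl at 40 °C and 10 mL per gram is a reasonable start. Follow one run every 30 minutes to set the endpoint, because prolonged heating in acid can debrominate electron-rich rings. On very electron-rich ones, HCl can also swap bromine for chlorine, so check the crude once by LC-MS for peaks 78 and 44 mass units lower. If they appear, try HBr, made by adding acetyl bromide slowly to cold methanol, and isolate the hydrobromide instead. Keep the reaction in the hood, as MOM cleavage with either acid can generate traces of carcinogenic halomethyl ethers.

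If HCl is clean, try isolating the hydrochloride directly by exchanging into isopropanol, adding MTBE, cooling and filtering. The salt should store much better than the free base. If your dye chemistry needs the free base, neutralise cold to about pH 7 with a little ascorbate present, extract promptly, and crystallise from ethyl acetate and heptane. A short silica plug is the fallback if colour persists.

Prove the changes on 1 g, including a trial dye synthesis to catch any fluorescent impurities. Give the technician a one-page procedure with endpoints, expected weights, reference traces and seed crystals, and mark the protected bromide as the overnight stopping point. If the salt keeps well cold and dark, one 15 g batch each quarter will be less work than monthly runs.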